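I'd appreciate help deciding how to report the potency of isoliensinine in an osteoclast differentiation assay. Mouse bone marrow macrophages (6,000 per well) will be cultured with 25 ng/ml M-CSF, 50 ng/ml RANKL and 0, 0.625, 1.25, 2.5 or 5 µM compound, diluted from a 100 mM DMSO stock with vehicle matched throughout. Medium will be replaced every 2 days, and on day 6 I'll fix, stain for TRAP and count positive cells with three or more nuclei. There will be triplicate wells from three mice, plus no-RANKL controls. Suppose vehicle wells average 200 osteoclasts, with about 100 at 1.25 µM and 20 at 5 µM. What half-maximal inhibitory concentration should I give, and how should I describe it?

I'll start with the compound's route from stock to cell. At 5 µM, the dilution is 20,000-fold, leaving a negligible 0.005% DMSO. Provided the stock is fully dissolved and diluted in steps, I don't expect much precipitation. As a lipophilic base, some isoliensinine will bind serum or plastic or collect in lysosomes, so the free concentration may be lower than the amount added. Feeding every two days limits depletion, and I'd simply call the concentrations nominal.

Next I follow the macrophages, which can become counted osteoclasts, remain below three nuclei, or die and wash away. Death or slower growth could lower the count, and no-RANKL wells alone don't exclude that. Nothing here indicates toxicity, though, and it would alter the explanation more than the measured concentration. I'd check viability across the doses before claiming selectivity.

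Finally, fusion can turn several countable cells into one, so number needn't track osteoclast area. Still, a steady fall from 200 to 20 is unlikely to reflect extra fusion, which would be obvious as giant cells.

I'd report an IC50 of approximately 1.25 µM, since that halves the vehicle count and is bracketed by tested doses, with 90% inhibition at 5 µM. I'd normalise each mouse to its own vehicle, fit with plateaus fixed at 100% and zero, and give the geometric mean and interval across mice. I'd describe it as the nominal concentration halving RANKL-induced formation of TRAP-positive cells with at least three nuclei over six days.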